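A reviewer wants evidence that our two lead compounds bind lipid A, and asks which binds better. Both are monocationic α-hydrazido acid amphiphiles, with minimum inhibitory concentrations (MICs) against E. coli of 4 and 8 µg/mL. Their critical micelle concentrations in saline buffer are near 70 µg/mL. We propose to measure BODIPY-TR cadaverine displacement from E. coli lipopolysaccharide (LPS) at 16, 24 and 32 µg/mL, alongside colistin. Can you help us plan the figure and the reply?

Move the doses down, or your reply may understate binding and name the wrong winner. With this class, the signal grows up to roughly the MIC and then declines at two to three times the MIC, by amounts that differ between close analogues. All your proposed doses are at least twice the MIC. Being under the critical micelle concentration does not protect you, and a good colistin response does not validate your range.

Titrate the first lead from 0.5 to 16 µg/mL and the second from 1 to 32 µg/mL, each with and without LPS. Where only the LPS curve turns down, work below its peak. Where the LPS-free curve drops as well, use lower doses or a different binding assay. If the deadline rules this out, first try 0.5, 1, 2 and 4 µg/mL for one and 1, 2, 4 and 8 µg/mL for the other. Expect a readable signal even at a quarter of the MIC.

Show every point in the figure, but leave falling ones out of the fits and don't label a peak as saturation. Answer the reviewer with probe displacement from LPS, compared at equal molar concentrations where both curves are still climbing.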